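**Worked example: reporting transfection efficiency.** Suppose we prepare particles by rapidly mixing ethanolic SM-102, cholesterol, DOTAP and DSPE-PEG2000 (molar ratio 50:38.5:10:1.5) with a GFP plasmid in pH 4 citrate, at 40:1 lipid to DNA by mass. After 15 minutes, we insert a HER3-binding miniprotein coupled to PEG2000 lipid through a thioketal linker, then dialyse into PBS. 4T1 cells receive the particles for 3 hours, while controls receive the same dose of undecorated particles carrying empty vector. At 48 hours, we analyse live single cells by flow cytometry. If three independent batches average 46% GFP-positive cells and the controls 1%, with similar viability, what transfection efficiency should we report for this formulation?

Your controls lack both the miniprotein and the GFP sequence, so they could differ from the test particles in size or aggregation. That could affect uptake, and it would matter if you were attributing delivery to HER3 targeting. Here, though, the control only establishes background fluorescence, and any effect of size on delivery is part of the performance of the formulation you are measuring.

To distort the figure, the decorated particles would have to make many cells look green without expressing GFP. The lipids and miniprotein carry no fluorescent label, viability is similar, and you are gating on live single cells. Extra autofluorescence might shift a few borderline events, but it is very unlikely to explain a gap of 45 percentage points.

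You should report a transfection efficiency of about 46% GFP-positive live single 4T1 cells, measured at 48 hours after a 3-hour exposure, alongside the 1% control background. Include the DNA dose and the standard deviation across your three batches. Subtracting background gives about 45%, which is equally acceptable if you label it that way.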